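Competition assays are meant to measure receptor binding by showing how much labelled antibody fragment an unlabelled excess displaces. If the label rides on a fragment with a cell-penetrating peptide, some displacement can occur on cells without the receptor, possibly from nonspecific contacts, and receptor binding is overstated.

Channel blockers are meant to reveal how chloride enters neurons. Yet one can raise chloride in an unstimulated cell, probably by changing the voltage across its membrane. In both cases the blocker moves the reading even when the event under study is missing.

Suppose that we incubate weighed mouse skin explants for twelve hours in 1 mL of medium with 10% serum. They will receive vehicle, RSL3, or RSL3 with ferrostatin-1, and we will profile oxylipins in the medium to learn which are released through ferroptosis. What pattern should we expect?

Healthy tissue is our counterpart of the receptor-free cell and the unstimulated neuron. Ferrostatin-1 can reduce prostaglandin release from healthy cultured fibroblasts, so suspect the same in skin, without assuming it. If it happens, any prostaglandins that RSL3 raises may look rescued whether or not ferroptosis raised them. Other oxylipins may rise for a separate reason, as dying cells stop removing them from the medium.

1. Add explants given only ferrostatin-1, and wells without tissue, keeping serum and incubation identical.
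2. Compare ferrostatin-1 with vehicle. If suppression is negligible, read rescue in the usual way.
3. Otherwise, a return to vehicle levels is not enough. Require the fold rise of co-treatment over ferrostatin-1 alone to be near one, and clearly less than that of RSL3 over vehicle.
4. Record net release only where RSL3 wells exceed both vehicle and tissue-free wells.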